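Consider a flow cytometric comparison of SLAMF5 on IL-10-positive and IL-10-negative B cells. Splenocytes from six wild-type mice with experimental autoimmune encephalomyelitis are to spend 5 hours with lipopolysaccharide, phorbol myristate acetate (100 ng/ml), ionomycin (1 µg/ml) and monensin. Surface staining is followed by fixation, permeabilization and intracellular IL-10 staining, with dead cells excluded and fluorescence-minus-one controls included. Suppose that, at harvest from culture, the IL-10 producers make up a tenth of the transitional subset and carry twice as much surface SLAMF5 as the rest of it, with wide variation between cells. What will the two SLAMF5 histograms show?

The main thing to work out is how large a twofold difference looks on a cytometer. It is only 0.3 of a decade on a logarithmic axis, while a widely varying surface marker can easily span a decade or more. As a rough illustration, if each population has a standard deviation of 0.3 log units, the two normalized curves share about 60% of their area, although about 84% of the producers lie above the median of the other cells.

You might wonder whether lipopolysaccharide raises SLAMF5 on the same cells that it prompts to make IL-10. That is possible, and it would matter if you claimed that the difference existed in the mouse, for which you would need freshly isolated cells, ideally with an IL-10 reporter. Here, though, the twofold difference is the one present at harvest, so its origin does not change what the histograms show.

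The other question is whether processing preserves that difference. You stain the surface before permeabilizing, so SLAMF5 retained inside by monensin is not counted, and any modest loss of fluorescence on fixation should affect both groups similarly. Weak producers falling into the negative gate will barely move its median, since that population is nine times larger. False positives matter more, but they would have to form a sizeable share of the positive gate, which is unlikely with a 10% population, dead-cell exclusion and your controls.

Expect two broad, heavily overlapping peaks, with the IL-10-positive one shifted to the right and its median about twice as high above background. On raw counts it will have one ninth of the area and may sit mostly beneath the negative curve, so normalize the overlay and compare paired medians within each mouse. The shift should be visible, but no SLAMF5 gate will cleanly separate producers from the rest.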